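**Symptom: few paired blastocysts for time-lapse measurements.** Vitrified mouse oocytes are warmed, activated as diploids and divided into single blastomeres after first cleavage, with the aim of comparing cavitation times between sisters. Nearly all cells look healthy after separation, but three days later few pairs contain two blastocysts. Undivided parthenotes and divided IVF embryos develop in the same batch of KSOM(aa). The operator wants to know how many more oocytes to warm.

**Action:** Try another medium before scaling up or blaming handling. KSOM(aa) can fail split parthenotes while supporting both control groups, so those controls neither clear it nor predict yield. Allocate about 25 split parthenotes each to KSOM(aa) and a commercial single-step human IVF medium, such as SAGE 1-Step, from shared activations. At 72 hours, score the fraction of pairs with two blastocysts. Choose the better medium and budget from that fraction's lower confidence bound, allowing for other losses. Evidence is limited to one laboratory, so this check must establish whether it applies to warmed oocytes.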